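"This batch is leaky," you might say, on testing a blood-brain barrier model two days after seeding cells derived from mouse embryonic stem cells. You could be throwing out good cultures. Many human models are tight by then, but these take about a week, and nobody knows why.

You could misjudge a cancer vaccine just as easily. When a viral vector delivers a tumour self-antigen to mice, the antiviral response peaks around days seven to ten. T cells against the antigen can build for weeks longer, possibly because they start out rare. Both times, you have judged the slow by the clock of the fast.

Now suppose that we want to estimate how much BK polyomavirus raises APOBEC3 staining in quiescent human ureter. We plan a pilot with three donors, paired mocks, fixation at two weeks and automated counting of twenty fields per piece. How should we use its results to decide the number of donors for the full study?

Notice that the calculation inherits whatever was visible on one day. If a response has barely begun, its measured size says little about its eventual size. Our pilot is the unsealed barrier, or the mouse tested too soon. It would probably give an effect near zero, and we would demand an absurd number of donors or abandon the project.

So settle the harvest before the statistics. At day 14, ureter can be rich in large T antigen and VP1 with hardly any APOBEC3. That arrives when infected cells are damaged and extruded, mostly in their virus-negative neighbours. Fix the pilot at about day 21, confirm extrusion, and count infected, neighbouring and distant cells separately. Then base your sample size on each donor's difference from mock at that stage.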